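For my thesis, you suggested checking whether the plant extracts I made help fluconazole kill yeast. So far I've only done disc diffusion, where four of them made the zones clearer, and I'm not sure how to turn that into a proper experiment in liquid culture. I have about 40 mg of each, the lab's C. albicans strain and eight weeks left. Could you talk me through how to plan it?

Take those four extracts through a checkerboard, then do time-kill counts on the best one or two. Clearer zones suggest reduced fluconazole tolerance, but only colony counts will show killing.

In week one, dissolve 20 mg of each at 50 mg/ml in DMSO and freeze aliquots, keeping the rest dry. Find the inhibitory concentration of each extract and fluconazole alone in MOPS-buffered RPMI.

In weeks two and three, cross twofold dilutions of extract (8 to 500 µg/ml) and fluconazole (0.125 to 32 µg/ml) in 200 µl wells with about 1,000 cells/ml at 35 °C. Each plate needs roughly 2 to 3 mg, so you can afford three repeats. Keep DMSO at 1% throughout, and include single agents, untreated cells and cell-free extract blanks to correct for colour. Read at 24, 48 and 72 hours, then spot clear wells onto YPD agar. Favour extracts leaving the fewest survivors, even if the MIC hasn't shifted.

In weeks four to six, treat 2 ml cultures at 100,000 cells/ml with DMSO, extract, fluconazole (10 µg/ml) or both, with amphotericin B (2 µg/ml) as a killing control. Plate washed, diluted samples at 0, 24, 48 and 72 hours in three independent runs. Judge the extracts by the 72-hour counts, since some fluconazole combinations kill well on day one and then let survivors regrow. A 1,000-fold drop from the start is fungicidal, though reduced tolerance alone is still a good thesis result. Keep the last fortnight for repeats and writing.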